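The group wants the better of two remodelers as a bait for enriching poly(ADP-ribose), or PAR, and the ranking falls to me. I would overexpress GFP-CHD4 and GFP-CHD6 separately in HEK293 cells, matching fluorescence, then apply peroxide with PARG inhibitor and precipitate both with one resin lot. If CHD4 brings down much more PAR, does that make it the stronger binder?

This contest assumes that both entrants meet the same amount of ligand, yet each spends a day inside the cells that will produce it. What co-precipitates reflects availability as well as grip, so a protein that depletes its target will be ranked too low.

CHD4 overexpression leaves PAR induction intact, whereas CHD6 overexpression strongly suppresses it, PARG inhibitor notwithstanding. CHD4 could win regardless of affinity, and I might discard a useful bait.

I'll start with a total PAR blot of both cultures and a GFP-only control, with and without peroxide, under PARG inhibition. If it confirms the CHD6 deficit, I'll make the supply equal by dividing one preparation of biotin-PAR beads between extracts of untreated cells, matched for fusion. After two hours at 4°C and identical washes, GFP blots will give the fraction of each input retained above biotin-only background. That ranks capture from extracts; any claim about direct affinity will need purified proteins.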